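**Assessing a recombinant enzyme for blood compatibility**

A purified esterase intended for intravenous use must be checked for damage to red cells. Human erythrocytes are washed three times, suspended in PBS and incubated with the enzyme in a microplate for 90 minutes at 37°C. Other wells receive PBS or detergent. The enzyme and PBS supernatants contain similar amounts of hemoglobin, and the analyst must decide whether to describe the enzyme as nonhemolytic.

That description needs another control. Washed erythrocytes can lyse in plain PBS, whereas added protein can stabilize them. The enzyme could therefore prevent background lysis while causing some of its own, leaving the total unchanged. Repeat the assay, adding wells of bovine serum albumin (BSA) at the enzyme's molarity in the same buffer. Using supernatant absorbances, calculate percent hemolysis as 100 × (A_enzyme − A_BSA) / (A_detergent − A_BSA), and report PBS separately. Until then, the data show only that lysis with the enzyme did not exceed lysis in buffer.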